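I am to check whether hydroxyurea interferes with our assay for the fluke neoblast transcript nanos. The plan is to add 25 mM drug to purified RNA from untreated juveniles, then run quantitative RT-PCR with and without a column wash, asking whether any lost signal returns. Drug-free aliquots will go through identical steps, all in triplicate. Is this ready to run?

Column losses are the obvious worry, but the drug-free aliquots cover those.

Expecting recovery after a strong exposure gives me more pause, since injured cells may stay disabled once the agent is gone. Barium chloride, used to provoke muscle repair, kills stem cells whose response is wanted. In living fluke, a week of 25 mM hydroxyurea leaves proliferation low three days after washout despite renewed growth, so nanos should not be expected to rebound.

That problem needs living cells during exposure, and my tubes contain none. The transcripts were all made before the drug arrived. I'll run the plan unchanged, compare each aliquot with its drug-free partner, and read a signal restored by washing as removable assay interference.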